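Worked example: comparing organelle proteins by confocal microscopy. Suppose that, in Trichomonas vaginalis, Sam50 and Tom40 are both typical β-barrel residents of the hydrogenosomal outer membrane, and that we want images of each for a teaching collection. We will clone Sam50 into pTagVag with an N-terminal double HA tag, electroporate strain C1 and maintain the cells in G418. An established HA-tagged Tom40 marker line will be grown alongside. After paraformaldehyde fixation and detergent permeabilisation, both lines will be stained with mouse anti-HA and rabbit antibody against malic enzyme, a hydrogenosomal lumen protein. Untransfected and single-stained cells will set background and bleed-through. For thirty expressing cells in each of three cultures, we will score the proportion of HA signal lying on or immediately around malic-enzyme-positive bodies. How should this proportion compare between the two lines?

Follow a newly made Sam50 molecule. It leaves a cytosolic ribosome, crosses the outer-membrane translocase and is inserted by the existing SAM machinery, which recognises a signal in its last β-strand. A tag could obstruct that step, but yours sits at the opposite end, so serious mistargeting is unlikely.

Plasmid expression might also leave it queuing for insertion. To lower the score much, a substantial fraction would have to persist elsewhere, whereas uninserted barrels tend to be degraded. A few very bright cells may show aggregates or haze, but these are unlikely to dominate.

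During harvesting and washing, the cell meets oxygen and cooling, and may round up or lose hydrogenosomal enzyme activity. Those minutes will not pull an embedded barrel from its membrane or empty the lumen of malic enzyme. Fixation then holds both in place for staining.

I would expect the proportion to be high and similar in the two lines, even if their brightness differs. HA should form rings or partial rims around malic-enzyme-positive bodies, merging with them where resolution is limiting. Your "on or immediately around" criterion suits that arrangement.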